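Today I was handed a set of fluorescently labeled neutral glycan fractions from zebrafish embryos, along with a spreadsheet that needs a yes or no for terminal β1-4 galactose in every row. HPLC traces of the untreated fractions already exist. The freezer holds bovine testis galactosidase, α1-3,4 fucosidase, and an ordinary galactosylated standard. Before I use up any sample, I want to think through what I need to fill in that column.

Zebrafish antennae can end in a second galactose, linked β1-4 onto the galactose of Lewis x, and that ending withstands both of my enzymes. A motionless peak could therefore carry exactly what I am looking for, however well my standard digests.

I need masses first. I will flag any hexoses beyond three mannoses plus one galactose per antenna, remembering that extra mannose or different branching can mislead me. Fucosidase followed by galactosidase should take 146 and then 162 Da from ordinary Lewis x antennae. Whatever survives goes to MS/MS, where a Hex2HexNAc1dHex1 fragment would support a cap.

Linkage takes more work. I should find a β1-4-specific galactosidase and prove it on a known capped glycan. Then I can run that enzyme, fucosidase, and galactosidase again, with inactive-enzyme controls. Failing that, I need authentic standards, or methylation analysis and NMR.

The spreadsheet also needs a third option. "Yes" requires linkage evidence, and "no" requires exclusion for every peak in the fraction. Everything else I will enter as "resistant, unresolved."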